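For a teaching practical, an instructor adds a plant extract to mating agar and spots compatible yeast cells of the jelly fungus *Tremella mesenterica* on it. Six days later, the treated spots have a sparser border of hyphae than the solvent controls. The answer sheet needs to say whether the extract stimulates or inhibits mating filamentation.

The final border reflects hyphal production rate multiplied by duration. An early, brief response can therefore leave as little as an inhibited one. Separating them requires observing onset away from that border.

Spread equally diluted mating mixtures on thin agar films with and without extract. Starting before controls filament, repeatedly count hyphae per microcolony in uncrowded interior fields. Earlier and more suggests stimulation, while later and fewer suggests inhibition.

This reasoning comes from a *Cryptococcus* repressor mutant, and laboratories report mixed results, so test it here by running ordinary spots alongside.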